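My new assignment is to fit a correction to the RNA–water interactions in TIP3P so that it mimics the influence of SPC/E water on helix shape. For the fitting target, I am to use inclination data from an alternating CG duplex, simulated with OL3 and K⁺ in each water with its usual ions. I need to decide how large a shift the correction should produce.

If I fit the whole gap, I will build an ion effect into a water correction, because much of the extra inclination in SPC/E comes from its paired ion parameters. I need both crossed runs first, giving each water the other's ions at unchanged box size and ion numbers. Then I can take SPC/E minus TIP3P inclination separately for each ion set. If those two differences agree within noise, their average becomes my target. If they disagree, both components matter, and I will fit to the difference for the ion set we will actually use.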